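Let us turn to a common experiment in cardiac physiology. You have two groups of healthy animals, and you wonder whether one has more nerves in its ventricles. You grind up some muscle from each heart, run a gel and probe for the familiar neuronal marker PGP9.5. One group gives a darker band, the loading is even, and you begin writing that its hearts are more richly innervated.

But which cells made that protein? Heart muscle cells express PGP9.5, or UCHL1, and they vastly outweigh the nerves. In a healthy mouse, expect only about a quarter of the signal to remain without their contribution. That figure is provisional, and you would need cell-specific knockouts or denervation to check it in your animals. Your darker band may simply reflect muscle expression. So cut matched sections, stain for PGP9.5, troponin T and an independent nerve marker, and trace only fibers outside myocytes. Divide their area by myocardial area, and compare heart by heart.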